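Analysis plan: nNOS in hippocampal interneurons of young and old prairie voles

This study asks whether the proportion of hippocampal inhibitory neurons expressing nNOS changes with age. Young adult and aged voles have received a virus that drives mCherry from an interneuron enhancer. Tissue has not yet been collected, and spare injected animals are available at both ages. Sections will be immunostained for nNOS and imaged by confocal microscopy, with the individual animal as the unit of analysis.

Fixation. Tissue for the primary outcome will be fixed briefly in 1% paraformaldehyde (PFA) in 0.1 M phosphate buffer, pH 7.4, and will never encounter 4% PFA, including by perfusion. Conventional 4% fixation can leave on the order of half the positive somata undetected, probably through epitope masking. An age comparison would then mainly describe strongly expressing cells. Reducing post-fixation time alone is not a dependable remedy.

Pilot. The rationale rests on limited mouse evidence that neither separates concentration from duration nor favors immersion over perfusion. We will therefore check it in voles with our antibody. Spare animals will be deeply anesthetized and decapitated, and hippocampal blocks immersed at 4°C for provisional times of one, two or four hours. Companion blocks fixed in 4% PFA will be stained in the same batch. We will adopt the shortest time that maintains mCherry and morphology throughout the block at both ages.

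Processing. Stimulation before collection will be standardized because activity may affect staining. Fixative will be washed out promptly, and the soft blocks will be cryoprotected, frozen and sectioned at about 50 µm. Each staining batch will include both ages. Any work requiring stronger fixation will use separate tissue.

Scoring. An observer blind to age will confirm in thin optical planes that nNOS lies within each labeled soma. Pyramidal cells and their dendrites are expected to stain under these conditions and will not be used as negative controls. Cells with signal confined to their processes will be recorded separately.

Outcome. Each vole will contribute one value, 100 × double-positive somata / all mCherry-positive somata. We will report the age difference with a confidence interval and the fixation conditions. Each percentage will be interpreted as a lower bound because it excludes cells that stain only in their processes.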